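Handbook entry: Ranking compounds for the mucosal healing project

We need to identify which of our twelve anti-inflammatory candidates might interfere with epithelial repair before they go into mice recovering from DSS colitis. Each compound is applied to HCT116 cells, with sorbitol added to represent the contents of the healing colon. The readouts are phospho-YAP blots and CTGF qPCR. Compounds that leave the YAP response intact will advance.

1. Screen at 0.1 M sorbitol, matching the healing colon's rise of roughly 100 mOsm/kg. This dose can activate YAP through OXSR1. The customary 0.2 M or more raises inhibitory phosphorylation, so it would rank compounds against the wrong response.
2. Add 111 µL of 1 M sorbitol in medium per mL of culture, giving controls plain medium. Lyse at 20 minutes.
3. Before ranking, verify that sorbitol alone lowers phospho-YAP relative to total YAP and induces CTGF, because labs report mixed results.
4. Never double the dose to widen the assay window, since the response may reverse.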